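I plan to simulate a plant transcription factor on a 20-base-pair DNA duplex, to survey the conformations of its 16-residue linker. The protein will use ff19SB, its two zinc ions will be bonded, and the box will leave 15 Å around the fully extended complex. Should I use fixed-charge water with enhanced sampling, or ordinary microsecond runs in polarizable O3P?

A linker meeting its periodic image is the usual concern, but your box already allows for full extension.

What matters more is that you will judge success by the variety of shapes obtained. A structure that is falling apart also supplies variety, and a solvent model that competes too strongly with internal contacts will loosen the least supported stretch first. Here that is the very linker you are surveying, so you could overstate its range and prefer the worse model for doing so.

In RNA-protein complexes, O3P with ff19SB/OL3 can disorganize loops, termini and metal sites within hundreds of nanoseconds, probably because protein-water and protein-protein interactions are mismatched. With DNA this is only a suspicion, but your protein and water models would be the same.

Take the fixed-charge route. Even OPC can disrupt a protein-RNA interface over microseconds, so first run about four 500 ns replicas each of ff19SB in OPC and ff14SB in SPC/E, with identical DNA parameters. Track interface contacts then and throughout enhanced sampling. If you also try O3P, compare its protein-only RMSD with both sets, and check that new linker shapes leave the flanking domains folded.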